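Measure the left-right stimulation threshold of a head gradient in the scanner

When setting peripheral nerve stimulation limits for an asymmetric head gradient, it is natural to trust bench tests and simulations that agree. On the Impulse coil in a 7T scanner, with bipolar trapezoid trains, the left-right (x) threshold is much lower than both suggest, even though y and z roughly agree. Allow for x being roughly 40% below the bench value at a 300 µs rise time. The low threshold holds at rise times of 0.1–0.5 ms and in both sexes.

The x axis mainly stimulates the nose and forehead, while y and z mainly stimulate the shoulders, chest and hands. Moving the head footward raises the x threshold by about 20 mT/m per centimeter and changes the others much less. Older people also have higher thresholds, especially on x.

The cause of the gap isn't established. Heads sitting footward on an unimaged foam rest, or older volunteers, may inflate bench thresholds, but individual differences between volunteer groups could also be responsible. The simulation error is unexplained, and may come from how body models represent facial nerves or conductive tissue. Don't assume that correcting position and age makes a bench test reliable.

Measuring x directly in the scanner works. Use the real RF coil at deepest insertion, and check the glabella against isocenter on localizer images. At several rise times, raise the amplitude in 20 mT/m steps to first sensation, then refine in 2 mT/m steps. Fit a logistic regression with age and axial offset, keeping people who feel nothing at the hardware limit. Individual thresholds vary more than twofold, and half of people feel stimulation at the median.

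When x stimulation limits performance, position the head about 2 cm footward. This raises the threshold by about 40 mT/m, at the cost of some lower-brain resolution even after distortion correction. Larger shifts distort more.

Bench values remain a rough guide for y and z on this coil, though scanner thresholds can be about a fifth lower. Stimulation simulations have worked for whole-body coils. Whether other head gradients share the x gap isn't established, so don't assume that they are free of it.

As a quick check, retest a few volunteers with measurable bench thresholds on x at 300 µs in the scanner, at verified isocenter and 2 cm footward, and add a few young adults. Then set the x limit from scanner measurements, at the deepest position you will use and with volunteers spanning the ages you will scan.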